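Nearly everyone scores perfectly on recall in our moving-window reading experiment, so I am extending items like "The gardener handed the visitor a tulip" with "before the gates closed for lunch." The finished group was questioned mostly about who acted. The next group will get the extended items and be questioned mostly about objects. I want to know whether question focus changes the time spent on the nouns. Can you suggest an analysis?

Change the design first, because the finished group is no longer a suitable baseline. Your new ending could by itself reduce time on "gardener" and "visitor" by about a quarter, even as recall becomes less accurate. You would attribute that to question focus, whose timing effects tend to be much smaller. Readers may see more dashes and allow less time per word, although that explanation is untested.

Run both question mixes on the extended sentences, assigning people at random and keeping fillers and trial numbers equal. If you also want the length effect, cross question mix with randomly assigned short and long versions.

For that crossed design, fit log(RT) ~ length * trial + focus * noun + (1 | participant) + (1 | item) on the shared nouns, with supported random slopes. Standardize trial and code short as −0.5 and long as +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1). Refit without "tulip," which loses its sentence-final position. Trust your own estimate over my rough figure, which lacks randomized confirmation.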